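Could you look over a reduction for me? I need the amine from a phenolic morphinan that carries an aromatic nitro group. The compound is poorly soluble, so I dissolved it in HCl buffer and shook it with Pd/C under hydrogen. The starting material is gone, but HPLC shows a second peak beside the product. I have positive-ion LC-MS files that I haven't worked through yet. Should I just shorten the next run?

Identify that peak before treating it as over-reduction. Despite the hydrogen, HCl can supply chlorine that ends up on your amine, probably on the phenol ring. Add 33.96 to the amine's [M+H]⁺ and look for that ion in the second peak, with a partner two units higher at one-third the intensity. Over-reduction would instead add 2 to the amine's mass. The evidence for this chlorination is thin, so let your spectrum decide. If the pair is there, repeat the hydrogenation with acetic acid replacing HCl, starting from the free base.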